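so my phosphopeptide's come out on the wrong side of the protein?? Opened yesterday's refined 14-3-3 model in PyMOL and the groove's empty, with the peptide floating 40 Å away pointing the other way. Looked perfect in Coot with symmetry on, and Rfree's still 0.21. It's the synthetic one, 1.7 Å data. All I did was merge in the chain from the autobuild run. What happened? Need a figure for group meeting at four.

You've almost certainly merged in a symmetry copy of the peptide. Autobuild can place a chain beside any equivalent copy of the protein in the crystal. Those positions are identical to refinement, so Rfree is happy and Coot shows a filled groove, while PyMOL shows only the coordinates in the file.

For the figure, load the refined PDB and run the following, substituting your object name for xtal and your peptide chain for P: symexp sym, xtal, xtal and not chain P, 5

Click the peptide now sitting in your groove to see which object it belongs to. If that's sym01000000, for example, run "create pep, sym01000000 and chain P", then "delete sym*" and hide the original peptide. If you want the dimer and have only one protomer in the asymmetric unit, keep the mate that completes it too. If symexp finds no symmetry, reload the file straight from refinement, as it needs the CRYST1 line.

For the permanent fix, centre on the symmetry peptide in your groove in Coot and use Symm Shift Reference Chain Here (the menu varies by version). Save, run a short refinement and check that Rfree stays about 0.21. Opening that saved file in PyMOL also works for today, and you can refine after the meeting.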